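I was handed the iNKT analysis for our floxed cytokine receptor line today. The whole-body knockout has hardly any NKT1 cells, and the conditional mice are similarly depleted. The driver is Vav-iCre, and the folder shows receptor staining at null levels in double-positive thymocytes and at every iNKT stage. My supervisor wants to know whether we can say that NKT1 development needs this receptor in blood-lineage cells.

I would worry about timing with a driver such as PLZF-Cre, where excision can trail development and cells can mature on leftover receptor. Here deletion starts in blood stem cells, and the protein is absent from the precursors onward, so the ordinary reading holds.

I will compare absolute subset counts with littermate controls, report the difference with its confidence interval, and say that the result supports a requirement in the haematopoietic compartment. Since Vav-iCre deletes across blood lineages, I will keep the claim at that level.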